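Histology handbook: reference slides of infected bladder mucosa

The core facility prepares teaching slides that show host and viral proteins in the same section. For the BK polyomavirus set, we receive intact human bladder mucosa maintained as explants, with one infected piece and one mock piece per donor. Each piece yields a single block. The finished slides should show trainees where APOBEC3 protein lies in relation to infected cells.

1. Schedule fixation near day 21, because APOBEC3 accompanies late cell damage. A day 14 block can be rich in viral antigen yet show hardly any APOBEC3.
2. Select levels where VP1-positive cells are being expelled, because staining clusters there.
3. Double-label and compare the surrounding cells with mock, since most APOBEC3-positive cells lack viral proteins.
4. Verify the stage for each donor, as the timing comes from sparse ureter evidence and may differ in bladder. If infected tissue lacks both extrusion and APOBEC3, culture the next pair longer, provided mocks stay healthy.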